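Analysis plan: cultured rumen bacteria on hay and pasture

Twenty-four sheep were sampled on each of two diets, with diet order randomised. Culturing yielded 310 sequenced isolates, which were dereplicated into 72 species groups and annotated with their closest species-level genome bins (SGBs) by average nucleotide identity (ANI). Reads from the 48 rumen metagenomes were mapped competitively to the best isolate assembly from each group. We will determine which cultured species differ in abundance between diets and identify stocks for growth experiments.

**Basis for linkage.** We will link isolates to abundances through their existing species groups. Extra validation is needed when abundances come from a marker-based profiler, which can report an entire bin under a different SGB from its ANI match despite a shared database. In that setting, simulated reads from every bin are profiled to correct consistent disagreements and assign genomes below the ANI cutoff. Our abundances were measured directly against our own assemblies, so this source of disagreement is absent and no simulation is planned.

**Step 1.** We will build a key containing each isolate, its group and the group's representative assembly. The abundance table will be joined on the assembly identifier, and we will verify that every isolate has exactly one match. Groups without a close SGB will remain under their collection identifiers.

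**Step 2.** We will apply uniform alignment and coverage breadth filters, fixed before diets are compared, to limit spurious detection from conserved regions.

**Step 3.** We will normalise mapped read counts by genome length and total quality-filtered, non-host reads. The unmapped fraction will be reported for each sample, since the collection covers only part of the rumen community.

**Step 4.** For each group, we will model log abundance with diet and period as fixed effects and sheep as a random effect. We will specify a pseudocount beforehand, check sensitivity to that choice, and apply the Benjamini–Hochberg correction across groups.

**Step 5.** We will report effect sizes and confidence intervals, then use the key to list stocks from groups that differ at a 5% false discovery rate. Conclusions will apply to cultured species, without attributing changes to individual strains.

**Step 6.** We will archive the key, assemblies and mapping settings with the results, retaining SGB names as descriptive annotations.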